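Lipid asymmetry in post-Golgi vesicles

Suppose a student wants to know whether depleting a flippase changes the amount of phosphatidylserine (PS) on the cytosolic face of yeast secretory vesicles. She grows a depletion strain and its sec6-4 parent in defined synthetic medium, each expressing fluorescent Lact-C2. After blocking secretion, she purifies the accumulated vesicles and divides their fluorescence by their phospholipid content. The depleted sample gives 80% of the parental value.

Such readings arise from two contributions. One is probe bound to exposed PS, and the other is a background that persists without PS. Because the two add together, dividing one strain's reading by another's leaves the background in place and makes losses look too small.

The background varies with growth medium. It is lower in rich medium but can approach two-thirds of the parental reading in synthetic medium. Its cause is unknown and its size is only loosely established, so each laboratory must measure it.

The student should therefore prepare vesicles in parallel from a PS-free sec6-4 cho1Δ strain expressing the same probe. All cultures receive identical medium with 1 mM ethanolamine. With r and b as the depleted and PS-free readings relative to the parent, she calculates:

Relative exposed PS = (r − b) / (1 − b)

If b were 0.6, her 80% would represent half the normal exposure. The formula assumes equal background and a linear response. She should apply it to each independent preparation, report the uncertainty, and measure total vesicle PS before blaming reduced flipping.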